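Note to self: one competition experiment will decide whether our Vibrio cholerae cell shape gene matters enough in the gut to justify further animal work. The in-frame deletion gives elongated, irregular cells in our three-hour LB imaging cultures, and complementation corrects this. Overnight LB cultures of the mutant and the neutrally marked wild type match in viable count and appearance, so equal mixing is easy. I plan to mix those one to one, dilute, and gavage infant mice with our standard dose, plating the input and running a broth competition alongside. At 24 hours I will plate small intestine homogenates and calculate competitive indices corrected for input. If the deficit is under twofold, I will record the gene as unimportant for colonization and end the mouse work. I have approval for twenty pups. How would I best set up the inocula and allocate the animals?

Because a small deficit ends the project, I care most about ways of getting a falsely reassuring index. Unequal mixing is handled by plating the input, and the broth competition will expose a general growth defect. The marker is neutral, and the in-frame deletion and complementation tie the shape change to this gene.

The convenience of the overnight cultures bothers me, however. They look alike, which means the mutant is not showing its defect at that stage. I see abnormal cells at three hours, during active growth. With an overnight inoculum, both strains would meet stomach acid, bile and probably the mucus barrier in much the same shape. The mutant may become irregular once it grows in the intestine, so I would still test later expansion, but it could by then have passed the steps where shape matters most. An index near one might close the project for the wrong reason.

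Using only growing cells has its own cost. They may survive the stomach differently, and I would lose the link to my standard inoculum. Elongation also changes the relationship between optical density and colony count, so I could not mix them by turbidity alone. Can I afford both conditions? If indices scatter by about 0.3 log units, ten pups give a 95% interval of roughly 1.6-fold either way. That scatter is an assumption, but it suggests ten can distinguish no effect from a substantial one, though not settle a borderline result.

I do not know whether growth phase will change the answer, so I will give ten pups the overnight mixture and ten a mixture of three-hour cultures, randomized within litters, at the same viable dose. Each mixture gets its own input plating and broth competition. I will calibrate the three-hour cultures by colony count beforehand, and confirm under the microscope that the mutant is misshapen at gavage. The mouse work ends only if both groups show a deficit under twofold.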